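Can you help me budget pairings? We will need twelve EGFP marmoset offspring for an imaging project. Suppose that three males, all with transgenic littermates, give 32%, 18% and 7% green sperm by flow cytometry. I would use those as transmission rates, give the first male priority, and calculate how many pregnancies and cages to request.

Genotype the males before budgeting, and drop those percentages from the calculation. A non-carrier marmoset with a transgenic littermate can reach your top score despite careful gating, while a transmitting founder can match your lowest.

Use controlled transgene PCR on sperm DNA and on skin fibroblasts recultured for at least 5 days after freezing and thawing. Littermate cells make blood and untreated skin unfit for confirmation. Request a first round of pairings for males positive in both, then size later rounds from their offspring, confirmed by the same fibroblast test.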